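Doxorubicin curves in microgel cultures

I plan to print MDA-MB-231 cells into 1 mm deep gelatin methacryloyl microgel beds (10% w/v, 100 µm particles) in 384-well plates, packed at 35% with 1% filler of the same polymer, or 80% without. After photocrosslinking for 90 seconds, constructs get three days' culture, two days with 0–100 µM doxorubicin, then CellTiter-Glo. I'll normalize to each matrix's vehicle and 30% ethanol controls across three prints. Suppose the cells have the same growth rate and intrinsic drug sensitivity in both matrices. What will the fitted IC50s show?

A gelatin methacryloyl microgel bed is mostly water. Your loose formulation contains roughly 4% polymer overall and the dense one about 8%, and doxorubicin, at about 540 Da, diffuses both between and through the particles. CellTiter-Glo then measures ATP, and normalizing to each matrix's own vehicle and ethanol controls removes constant differences in background and signal recovery.

Could the dense bed hold back enough drug to make its cells look resistant? That would require delivery to take a substantial part of the 48-hour exposure. With a rough diffusion coefficient of 1–3 × 10⁻⁶ cm²/s, a 1 mm layer equilibrates in about one to three hours, and an individual particle in seconds. Even a severalfold delay from tighter packing and reversible binding would leave cells in both beds near the applied concentration for most of the treatment. Weak binding to gelatin is also unlikely to separate the free concentrations much, given only a twofold difference in polymer and the overlying medium acting as a reservoir.

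With equal growth rates and intrinsic sensitivity, the normalized curves should essentially overlap. The fitted IC50s should be about the same at 35% and 80% packing, with a ratio near one within the variation among your three prints.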